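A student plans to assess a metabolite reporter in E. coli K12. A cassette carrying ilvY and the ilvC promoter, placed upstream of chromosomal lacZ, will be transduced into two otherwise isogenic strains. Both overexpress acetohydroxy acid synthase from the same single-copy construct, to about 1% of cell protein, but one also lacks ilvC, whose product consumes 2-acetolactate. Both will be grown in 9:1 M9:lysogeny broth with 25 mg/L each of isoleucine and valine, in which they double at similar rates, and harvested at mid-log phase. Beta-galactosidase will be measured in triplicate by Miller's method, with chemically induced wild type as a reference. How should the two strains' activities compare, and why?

The signal begins with pyruvate, which acetohydroxy acid synthase condenses to 2-acetolactate. Valine in the medium can inhibit the native K12 synthases, so production may be restrained unless the construct encodes a resistant enzyme. Inhibition would have to be nearly complete to erase the comparison, however, and that is unlikely with the enzyme at 1% of cell protein. Both strains receive the same supplement and should have a continuing supply.

Once made, acetolactate can be reduced by IlvC and carried on towards valine and leucine, decarboxylate spontaneously to acetoin or diacetyl, or escape into the medium. Deleting ilvC removes the main enzymatic exit. The other routes would have to clear it much faster than IlvC does to equalise the pools, whereas spontaneous decay is slow at neutral pH and the charged acid does not cross membranes freely. These losses should limit accumulation without preventing it. The same reasoning applies to acetohydroxybutyrate, the other IlvC substrate and inducer.

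The retained metabolite binds IlvY, which activates the ilvC promoter, producing lacZ mRNA and then stable beta-galactosidase. Differences in polymerase, ribosomes or mRNA decay could alter this conversion, but they would need to be severalfold to imitate a strong induction. Isogenic strains with the same expression burden, growth rate and harvest phase are unlikely to differ that much. Finally, permeabilised cells hydrolyse ONPG, and the result is normalised to time, volume and cell density. Acetolactate lost during this handling no longer matters, because its effect is already recorded as enzyme.

The strain lacking ilvC should therefore show clearly higher activity, because acetolactate accumulates and activates IlvY more fully. It may approach or exceed the chemically induced wild type. The ilvC-positive strain should be lower, though probably above an uninduced baseline, since it makes the inducer but also induces the enzyme that removes it.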